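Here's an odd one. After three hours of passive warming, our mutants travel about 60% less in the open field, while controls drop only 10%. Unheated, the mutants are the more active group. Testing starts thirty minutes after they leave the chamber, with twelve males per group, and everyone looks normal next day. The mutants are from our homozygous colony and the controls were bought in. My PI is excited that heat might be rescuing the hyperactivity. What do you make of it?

My best bet is that the mutants are still recovering from the heat, so I wouldn't call it rescue yet. They may get hotter in the same chamber, possibly because they keep moving, and mice can be dehydrated, subdued or even hypothermic afterwards. Looking normal the next day fits that perfectly well.

The next concern is that genotype is confounded with source. Your colony and the bought mice may differ in substrain, rearing, microbiota and body size, any of which could change heat tolerance. You need littermates from heterozygous crosses, so start breeding now. A specific effect on hyperactivity remains possible, but comes third for me.

The quickest check is in your existing data. Look at absolute distances, speed while moving and time immobile. Rescue should bring mutants towards control levels with normal movement, whereas falling below controls or sitting hunched suggests malaise. Also check whether the heated test was their second time in the arena, since habituation could contribute.

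Next, warm about six mice per genotype, recording body temperature throughout and until testing, and weighing them before and after for water loss. Different strains can need chamber settings several degrees apart, even with similar resting temperatures, though a mutant on the same background may need no change. So start the mutants about 5 °C below your usual setting and step up after each plateau until the temperature curves match, removing any mouse that reaches 40.5 °C. If they need a lower setting and the effect then disappears, unequal heating was probably the explanation.

For the definitive experiment, use heated and sham littermates of both genotypes, at least twelve per group, scored blind, and test the genotype by treatment interaction. Test separate groups at thirty minutes and at two to four hours, or follow recovery in the home cage to save animals. Add rotarod or voluntary feeding as a check on general condition, and ideally a second phenotype where improvement means doing more, which lethargy can't mimic.

I'd tell your PI that the result is worth pursuing, and becomes convincing if equally heated mutants are less hyperactive while otherwise performing normally. If it only appears alongside impairment, heat sensitivity may be an interesting phenotype in itself.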